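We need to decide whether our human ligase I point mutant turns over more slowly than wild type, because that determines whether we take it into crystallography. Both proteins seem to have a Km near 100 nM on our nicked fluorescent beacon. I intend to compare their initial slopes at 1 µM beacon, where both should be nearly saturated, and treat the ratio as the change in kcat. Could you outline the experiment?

At 1 µM, the beacon may brighten late, so your ratio could partly reflect the reporter. Instead, titrate both proteins across about 10–225 nM, fit calibrated rates to v = Vmax[S]/(Km + [S]), and compare kcat = Vmax/[E]. The ceiling of roughly 300 nM is poorly established, so check 300, 600 and 1,200 nM for lags or falling rates. Before calling any downturn inhibition, measure product amounts on a urea gel using end-labelled, quencher-free substrate. Both kcat values will be extrapolated, so confirm a small difference with gel time courses before starting crystallography.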